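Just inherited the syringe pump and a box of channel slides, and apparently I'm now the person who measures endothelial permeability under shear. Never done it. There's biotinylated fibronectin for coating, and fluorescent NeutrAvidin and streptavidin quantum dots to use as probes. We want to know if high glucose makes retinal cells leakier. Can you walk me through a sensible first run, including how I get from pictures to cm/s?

I'd start with NeutrAvidin and aim for a relative leak measurement first. It crosses gaps and sticks to the biotin beneath, mapping the leaks. Save the quantum dots. Despite their size, they appear to pass through the cells themselves and can cross faster than proteins, so a high dot signal needn't mean leaky junctions.

Coat at about 50 µg/mL for an hour, seed near 100,000 cells/cm², and feed frequently. Compare 5.5 mM glucose, 25 mM glucose, and 5.5 mM plus 19.5 mM mannitol as the osmotic control, for about five days. Use three channels each, plus a cell-free channel and a thrombin control (1 U/mL, 15 minutes).

Practise bubble-free connections on a spare slide, using medium equilibrated overnight. Ramp to about 5 dyn/cm² for 30 minutes at 37°C. Shear is 6µQ/(wh²), with viscosity µ about 0.007 poise, flow Q in mL/s, and channel width and height in cm. Check your syringe capacity, since longer conditioning usually needs recirculation.

Perfuse 25 µg/mL NeutrAvidin for three minutes in medium free of biotin and serum, with 0.5% BSA. Wash promptly, fix in 4% formaldehyde, and stain VE-cadherin and nuclei. Image ten central fields per channel at fixed settings, subtract background, and average per channel.

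For cm/s, use P = N/(C × t), where N is bound probe in µg/cm², C is concentration in µg/cm³, and t is seconds. To convert brightness to N, image known probe concentrations in a blocked, uncoated channel, using the same low magnification widefield settings as your samples. Concentration times channel height gives the amount per area, so 1 µg/mL in a 0.04 cm channel represents 0.04 µg/cm². If your monolayer captured 0.009 µg/cm², P would be 0.009/(25 × 180), or 2 × 10⁻⁶ cm/s.

Call this apparent permeability, because it assumes everything crossing is captured. Check that signal rises linearly at one, three and six minutes and stays well below the cell-free plateau. If it flattens, use less probe. Then repeat on three independent cultures.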